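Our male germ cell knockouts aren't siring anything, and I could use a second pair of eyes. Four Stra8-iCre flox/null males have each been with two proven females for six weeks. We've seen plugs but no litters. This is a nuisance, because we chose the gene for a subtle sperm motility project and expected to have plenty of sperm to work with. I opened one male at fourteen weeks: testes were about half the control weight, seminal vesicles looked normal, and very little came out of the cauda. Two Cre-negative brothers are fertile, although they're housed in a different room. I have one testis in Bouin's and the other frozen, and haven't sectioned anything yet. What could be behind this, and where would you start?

My best bet is that the gene is needed to make sperm in the first place. Stra8-iCre starts in spermatogonia around postnatal day 3, so it exposes requirements well before motility. Half-weight testes and a nearly empty cauda point to germ cell loss, while plugs and normal seminal vesicles argue against a mating or major androgen problem. The room wouldn't explain this.

Start by sectioning the fixed testis. If it has had overnight in Bouin's, wash it into 70% ethanol now. Cut 5 µm paraffin sections, stain with PAS and hematoxylin alongside an age-matched control, and find the most advanced cell type in about 100 round tubules. The main possibilities are:

1. Meiotic arrest would leave spermatocytes but few or no round spermatids. Follow up with SYCP3 and γH2AX on spreads from a fresh testis.

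2. Failed spermatid development would leave round spermatids with scarce or misshapen elongated ones, often with sloughed cells in the epididymis. This is quite plausible for a flagellar gene, though it often costs less testis weight.

3. Spermatogonial loss would give tubules missing whole generations or containing only Sertoli cells, often worsening with age. Check with PLZF and SOX9.

Use the frozen testis to confirm loss of the product, remembering that missing cell types can mimic efficient deletion. From the next male, fix one testis in 4% PFA for immunostaining, section one epididymis, and mince the other cauda in warm medium for counts and motility. Include Cre-negative flox/null and Cre-positive flox/+ controls to cover gene dosage and Cre effects. If adult tubules are too depleted to interpret, try days 14, 21 and 35.

For the motility project, a later driver such as Prm1-Cre may bypass the block, although RNA and protein made earlier can persist. If the defect is in building the flagellum itself, you may need a hypomorphic or point mutant instead. Meanwhile, maintain the line through females and fertile heterozygous males.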